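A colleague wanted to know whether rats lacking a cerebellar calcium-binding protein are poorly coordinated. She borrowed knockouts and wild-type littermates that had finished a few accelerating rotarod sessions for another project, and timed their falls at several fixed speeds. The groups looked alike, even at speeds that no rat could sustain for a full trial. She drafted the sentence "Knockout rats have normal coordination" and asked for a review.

That sentence could mistake learned skill for intact coordination. Latency to fall reflects both, and a few accelerating sessions may let impaired animals catch up at every fixed speed. Both groups had equal practice, but the knockouts may have gained more from it. Avoiding a ceiling does not exclude this.

The best check is to run the fixed-speed test on age-matched littermates that have never been on a rod. If there are none, give these rats a difficult, unfamiliar task, such as a rapidly reversing rod. Repeat the fixed speeds that week, so that decline with age is not mistaken for an uncovered deficit. Inspect each trial and sex before pooling. Impairment confined to naive rats or the new task suggests compensation, while normal performance there supports her claim.

Evidence for this masking is limited and comes from mice, so she should not assume a hidden deficit either. For now, she can write: "In rats with accelerating rotarod experience, fixed-speed latencies did not differ detectably; compensation through practice cannot be excluded."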